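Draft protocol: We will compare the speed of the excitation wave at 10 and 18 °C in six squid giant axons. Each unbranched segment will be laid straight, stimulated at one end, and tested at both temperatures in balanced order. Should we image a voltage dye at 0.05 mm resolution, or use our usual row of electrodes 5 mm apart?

Comments: Rundown is the familiar concern, but the balanced order covers it. Wide spacing raises another, that geometry might leak into a score for speed. Size leaks into shape scores in this way when enlarged fly gut cells appear more deformed.

In cortex, sparse sampling makes convoluted waves appear planar and fast, sometimes swapping the order of conditions, probably because gradients pointing different ways cancel. That requires room to travel in several directions. A single straight axon offers one path of known length at either temperature, so the electrodes will serve.

1. Let the bath reach temperature.
2. Stimulate, and time the spike at each electrode.
3. Divide distance by delay, and compare temperatures within each axon.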